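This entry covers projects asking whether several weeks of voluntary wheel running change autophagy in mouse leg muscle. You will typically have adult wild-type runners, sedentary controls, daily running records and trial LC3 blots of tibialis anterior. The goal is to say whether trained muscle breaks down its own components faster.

LC3-II is continually made and degraded, so its abundance alone cannot give a turnover rate. Measure its buildup while clearance is inhibited.

1. **Validate colchicine in fed, sedentary wild types.** It generally elevates LC3-II without fasting, but experience varies between labs. Size your groups from this pilot's variance.
2. **Give runners and controls 0.4 mg/kg or vehicle intraperitoneally at 0 and 24 hours.** Never escalate to rescue a weak response, since 0.6 mg/kg can be fatal.
3. **Add groups fasted during dosing if validation fails or you are studying induced flux.** Fasting stimulates autophagosome formation. Get explicit approval, provide water and pilot the shortest effective fast under close observation, because weight loss can approach 20% in two days.
4. **Harvest at 48 hours and blot all groups together.** Normalize to a loading control so that lanes are comparable.
5. **Subtract vehicle means from colchicine means.** These differences estimate flux, so test the training-by-colchicine interaction within each diet.
6. **Limit your claim.** Fasted groups address induced flux only, and unresponsive fed controls leave basal flux unresolved.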